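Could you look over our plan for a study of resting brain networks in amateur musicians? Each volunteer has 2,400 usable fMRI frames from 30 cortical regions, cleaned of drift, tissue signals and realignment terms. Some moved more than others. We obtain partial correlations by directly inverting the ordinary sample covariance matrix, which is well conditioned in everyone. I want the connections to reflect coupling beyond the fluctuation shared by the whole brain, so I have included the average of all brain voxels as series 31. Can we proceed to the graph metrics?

Yes, keep series 31 and proceed.

An added global series is a concern when networks come from graphical lasso. Those graphs tend to depend on motion at about 5–25% density, though much less when denser. The added series leaves that dependence intact, while regressing it out before fitting reduces it. The penalty may suppress the global node's edges, although that explanation is unproven.

You invert the sample covariance directly, so nothing is shrunk. In that case, conditioning on series 31 gives algebraically the same regional partial correlations as regressing it from each region first.

Invert the 31 × 31 covariance matrix to obtain P, and calculate each connection as −P_ij / √(P_ii·P_jj). Keep the 30 × 30 regional block, threshold it to matched densities, and compute your metrics.

As in any resting-state analysis, some motion effects may remain, so correlate each metric with mean framewise displacement. When testing your predictor, include that displacement and each volunteer's average pairwise correlation as covariates. Your estimation step needs no change.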